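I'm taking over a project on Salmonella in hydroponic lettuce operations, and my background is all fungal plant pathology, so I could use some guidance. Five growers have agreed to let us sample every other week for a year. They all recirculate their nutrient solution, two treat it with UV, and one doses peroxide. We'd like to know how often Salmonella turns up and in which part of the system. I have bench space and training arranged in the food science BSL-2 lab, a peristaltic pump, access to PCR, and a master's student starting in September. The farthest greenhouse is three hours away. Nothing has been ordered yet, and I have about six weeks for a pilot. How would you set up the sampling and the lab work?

I'd concentrate on large water samples, since positives will probably be rare. At each visit, pump 10 L each of source water, reservoir solution and return flow through separate modified Moore swabs (gauze cartridges), adding samples before and after UV. Also collect a drain sponge and pooled roots with plugs. Use sterile tubing for each sample, neutralise peroxide with catalase at collection, and record temperature, pH, conductivity and treatment status. Chill samples and process within 24 hours.

Incubate in buffered peptone water at 37°C overnight. Transfer 0.1 mL into 10 mL Rappaport-Vassiliadis broth (41.5°C) and 1 mL into 10 mL tetrathionate (37°C), then streak onto XLT-4 and chromogenic agar after 24 hours. Plate the peptone culture directly onto XLT-4 on transfer day too, since both broths can miss Salmonella from surface water and might do so with nutrient solution. Confirm by invA PCR, count a confirmed isolate from any route as positive, and freeze isolates in glycerol for sequencing.

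Order supplies now and train during weeks one and two. Spend the next two recovering 10 to 100 CFU spikes from each grower's solution in the lab, and the last two rehearsing visits. If recovery is poor, try 1 L membrane filtration or dead-end ultrafiltration. Check that the direct plates aren't overgrown, then keep the same routes all year and record each separately.

Expect about 750 samples, so stagger farms across alternate weeks. Count generic E. coli as well, so a year of negatives still tells you something. Before sampling, agree in writing with growers how positives will be handled, especially if you add leaves, which can trigger a recall.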